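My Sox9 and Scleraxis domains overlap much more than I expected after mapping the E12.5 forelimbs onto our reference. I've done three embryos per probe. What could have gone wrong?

My first suspect is that both domains have been broadened by strong staining or generous thresholds, then smeared further by pooling embryos. Some overlap is real, though. Cells expressing both Sox9 and Scleraxis form the tendon attachment sites at about this stage, so patches beside cartilage are plausible, whereas overlap through the cartilage cores is suspicious.

The quickest check is to view each embryo's signal over its own anatomy before warping. If the domains are already too broad, raise the threshold and see whether the overlap shrinks to discrete patches. If the signal is saturated, you will need more lightly developed specimens.

If they only spread after warping, suspect registration. Outline landmarks constrain the limb's interior poorly, so map the limb alone and add points at the elbow, wrist and any visible condensations.

If individual maps look right but the pooled one does not, look for differences in stage or limb posture. Match by handplate shape, since littermates can differ by half a day, and keep only voxels positive in at least two of your three embryos.

Should the overlap survive all that, run both probes in the same limb by HCR or RNAscope and take confocal sections. Maps from separate embryos cannot distinguish coexpression from intermingled cells.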